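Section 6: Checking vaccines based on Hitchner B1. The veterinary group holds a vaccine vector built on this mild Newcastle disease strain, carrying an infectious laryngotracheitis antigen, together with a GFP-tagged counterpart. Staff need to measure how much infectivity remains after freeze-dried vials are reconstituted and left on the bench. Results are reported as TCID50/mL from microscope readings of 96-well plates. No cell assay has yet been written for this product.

1. Begin with adherent Vero in serum-free, glutamine-supplemented VP-SFM. With the related LaSota vectors, this tends to reveal infection clearly, whereas HEK293 can show merely sparse rounding and DF-1 nothing. Unseen infection gives falsely low titers.
2. Test alternative cells and media alongside, on three plates each. The LaSota evidence is slim and may not carry over to B1.
3. Run that test with the vaccine. Its GFP counterpart may damage cells more visibly and lead you to approve the wrong line.
4. Seed 15,000 cells per well in 100 µL. After overnight attachment, substitute 100 µL of diluted sample with 1 µg/mL TPCK-trypsin. Match the trypsin in mocks, because it can round cells by itself.
5. Examine after 4 and 7 days at 37°C for aggregates or disrupted cell sheets absent from mocks. Adopt the conditions with early, unmistakable changes, the highest titer and sound mocks.
6. Apply log10(TCID50/mL) = x + d(S − 0.5) − log10(0.1). Take x as the log10 reciprocal of the final completely positive dilution and d as the log10 dilution factor. Obtain S by adding positive fractions from that dilution on, including it.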